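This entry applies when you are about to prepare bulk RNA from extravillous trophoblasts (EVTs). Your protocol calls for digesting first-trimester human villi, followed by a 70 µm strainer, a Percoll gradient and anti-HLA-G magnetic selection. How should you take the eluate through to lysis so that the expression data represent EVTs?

Look before lysing. The eluate can contain syncytiotrophoblast fragments, whose transcripts a bulk assay would assign to EVTs. Stain an aliquot with Hoechst and inspect about 600 objects for multinucleated bodies, excluding cell clumps. If none appear, proceed, interpreting very abundant syncytial transcripts cautiously. Otherwise, pick the smaller, mononucleated cells by pipette under a microscope and compare their CGB with whole eluate by qPCR. If the difference matters, use picked cells for small samples. For larger samples, try straining at about 20 µm, then recount to check removal and EVT loss.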